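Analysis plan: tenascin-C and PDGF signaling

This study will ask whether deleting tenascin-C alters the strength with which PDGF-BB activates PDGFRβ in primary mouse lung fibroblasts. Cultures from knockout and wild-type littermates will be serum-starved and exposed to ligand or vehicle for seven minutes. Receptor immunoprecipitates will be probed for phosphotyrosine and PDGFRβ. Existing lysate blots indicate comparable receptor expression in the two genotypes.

Comparing phospho/total is the customary first step, but equal expression can conceal unequal amounts of receptor facing the medium, which may mask altered activation. We will therefore surface-biotinylate matched dishes that receive no ligand and quantify streptavidin-captured PDGFRβ against transferrin receptor (S). Vehicle-corrected phospho/total (R), input receptor (T) and S will be scaled to wild type within each experiment. Our index of phosphorylation per surface receptor will be R × T/S, which reduces to R/S at equal totals, computed before averaging. Figures will display R, S and this index together.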